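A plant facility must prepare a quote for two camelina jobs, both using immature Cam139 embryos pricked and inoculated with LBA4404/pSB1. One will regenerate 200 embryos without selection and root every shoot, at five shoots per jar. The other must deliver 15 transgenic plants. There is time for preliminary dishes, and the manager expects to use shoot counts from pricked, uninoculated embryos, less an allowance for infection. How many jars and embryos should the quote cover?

A shoot count reflects everything an embryo has been through. In this material without selection, inoculation alone adds nothing, yet pricking followed by inoculation gives over twice the shoots of pricking alone. Whether the bacteria or the associated media and handling produce the gain is unresolved, and the calculation works in either case.

Let p be shoots per pricked-only embryo, y the yield after the full procedure, and d the infection allowance. The manager's forecast is p(1 − d), whereas y exceeds 2p. The forecast therefore covers less than (1 − d)/2 of the need, or under 40% with a 20% allowance. The quote needs y measured directly.

1. Pre-culture embryos for three days in replicate dishes. Prick each hypocotyl at three to five sites with a 0.3 mm needle, and reserve some dishes as pricked-only controls.
2. Immediately inoculate the rest at OD600 0.3, with three minutes of vacuum at 450 mbar. Co-cultivate for 48 hours in the dark at 21°C. Both media need 150 µM acetosyringone.
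3. Regenerate all dishes with 150 mg/L Timentin and no hygromycin.
4. At ten weeks, calculate y as shoots divided by starting embryos in the inoculated dishes.
5. Calculate jars as 200y/5. A provisional y of three gives 120.

Transgenic yield, t, cannot be derived from y, because more shoots are not proven to mean more transgenic plants.

6. Put a separate pricked, inoculated batch on 50 mg/L hygromycin for two weeks, then 25 mg/L for two weeks. Root without selection, as continuing it leaves few or no transgenic plants.
7. Screen every survivor, since most are not transgenic, and divide confirmed plants by starting embryos to obtain t.
8. Calculate embryos as 15/t. Expect t near 0.1, and sometimes 0.05, giving 150 to 300.

Quote provisionally for 120 jars on the first job and 300 embryos on the second, and finalize each from its own pilot.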